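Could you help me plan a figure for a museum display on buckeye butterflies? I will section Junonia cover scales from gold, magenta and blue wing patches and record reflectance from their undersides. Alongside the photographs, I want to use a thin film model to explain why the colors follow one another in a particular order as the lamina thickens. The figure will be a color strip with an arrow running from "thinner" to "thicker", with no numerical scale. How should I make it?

Use the ordinary thin film model. Extra care is needed when you want exact wavelengths, because underside peaks and troughs in Junonia cover scales can lie roughly 60 nm redder than sectioned thickness predicts. Results differ between labs, so anyone quoting such numbers should first compare spectra with sections on their own setup. Your strip shows only the order of colors, and the uncorrected model gets that right.

Model a single film in air with a refractive index of 1.56. Step its thickness from 100 to 250 nm, and calculate a reflectance spectrum at each step, averaging over your illumination cone. For a numerical aperture of 0.5, that cone spans 0–30°. Convert each spectrum to a display color and arrange the colors along the arrow.

In the caption, explain that light reflected from the top and bottom of the lamina interferes, and that thickening moves each peak and trough toward longer wavelengths. Place your photographs in the matching order, and draw the strip with no correction.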